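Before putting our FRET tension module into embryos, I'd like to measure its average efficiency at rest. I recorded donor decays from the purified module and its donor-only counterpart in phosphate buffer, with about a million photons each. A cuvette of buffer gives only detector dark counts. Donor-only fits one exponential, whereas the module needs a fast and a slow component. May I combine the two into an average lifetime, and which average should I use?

Yes, combine them using the amplitude-weighted mean. A fast component needs different treatment in living tissue, where it is probably autofluorescence and averaging it in would exaggerate FRET. You have purified protein in a buffer that gives no fluorescence, so that source is absent. Your fast component is reasonably assigned to molecules transferring energy efficiently, and discarding it would underestimate FRET.

1. Fit a1·exp(−t/τ1) + a2·exp(−t/τ2), convolved with the instrument response, plus a constant for dark counts. Use Poisson maximum likelihood and inspect the residuals. You have enough photons to leave both lifetimes free.
2. Calculate τmean = (a1·τ1 + a2·τ2)/(a1 + a2). Intensity weighting would overrepresent the long-lived donors, which emit more photons.
3. Obtain the efficiency from E = 1 − τmean/τ(donor-only), with both proteins measured at the same temperature.
4. Repeat with independent preparations to estimate the uncertainty.

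The answer is an average over all donors, including any whose acceptor has not matured. Report it as the resting efficiency of the isolated module in that buffer.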